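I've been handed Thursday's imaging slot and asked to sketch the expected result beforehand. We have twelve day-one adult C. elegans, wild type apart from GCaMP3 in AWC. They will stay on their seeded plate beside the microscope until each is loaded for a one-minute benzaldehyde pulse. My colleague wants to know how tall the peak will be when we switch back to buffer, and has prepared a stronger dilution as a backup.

My sketch should be a nearly horizontal line at zero. These worms will have been eating until moments before recording, and that can abolish the detectable AWC removal response. Drawing a somewhat smaller version of the textbook peak would overestimate it by almost its whole height. I doubt the stronger dilution would help.

Since my colleague wants a peak, I need food-free plates and more worms. I don't know the necessary wait, so I'll assign at least ten animals each to 0, 15, 30, 60 and 120 minutes. My timer will run from leaving the bacteria until the odor arrives, chip time included. The shortest dependable interval becomes our standard.

For each worm I'll calculate (F − F₀)/F₀ against a fixed baseline window, then plot the peaks with the mean. Matching buffer-only runs will show how much comes from noise or spontaneous activity.

Reports from other groups are mixed, so I'll test my flat sketch by running fed and starved animals together on Thursday. Responses in the starved ones would also confirm that the rig works.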